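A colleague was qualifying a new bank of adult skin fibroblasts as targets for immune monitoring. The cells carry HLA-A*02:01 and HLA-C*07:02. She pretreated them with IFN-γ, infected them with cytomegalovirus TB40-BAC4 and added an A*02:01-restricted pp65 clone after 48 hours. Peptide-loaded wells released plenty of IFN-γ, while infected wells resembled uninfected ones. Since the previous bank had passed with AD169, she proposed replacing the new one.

This result does not justify rejecting the bank, because the strain changed along with the cells. Sound fibroblasts infected with TB40-BAC4 can go unrecognized by such a clone when it arrives at 48 hours. Neither IFN-γ nor the strain's lack of US2, US3 and US6 guarantees presentation. US11 remains, and AD169 probably overcomes it only by delivering so much pp65.

She should test both banks side by side with uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected wells, assaying the last undiluted. Each response should be expressed as (infected − uninfected) / (peptide-loaded − uninfected).

She should also test the new bank with a C*07:02-restricted IE-1 clone, whose recognition largely survives US11. Giving targets 300 U/mL IFN-γ for 72 hours before infection, and washing before co-culture, strengthens that control. If both clones recognize only peptide, she should stain for IE-1 to verify infection.

The mechanism is inferred, and not every laboratory sees this loss. Continuous co-culture with engineered T cells can yield pp65 responses, so she should try different timings, doses and effectors separately.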